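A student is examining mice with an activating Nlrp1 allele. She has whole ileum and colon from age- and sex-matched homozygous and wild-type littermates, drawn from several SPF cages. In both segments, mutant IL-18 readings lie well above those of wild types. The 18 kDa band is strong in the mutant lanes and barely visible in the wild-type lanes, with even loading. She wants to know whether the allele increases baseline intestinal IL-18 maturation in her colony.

**Question 1. When can housing undermine this kind of comparison, and has it done so here?**

Commensals induce intestinal IL-18 regardless of genotype. When that background is large relative to a mutation's effect, even well-matched littermates can look the same. A negative SPF result is therefore inconclusive, and it calls for comparing the genotypes germ-free as well as SPF. Here, however, the wild-type cleaved band is faint and the genotypes already separate clearly. Background has not hidden the effect. She can use the animals she has, since months of rederivation are unnecessary to detect a difference that is already visible.

**Question 2. How should she complete the analysis?**

She should follow the standard littermate comparison. First, she confirms that both genotypes were collected alike and assayed together, with readings inside the standard curve. Second, she divides each IL-18 amount by tissue weight or total protein. Third, she calculates the mutant mean minus the wild-type mean separately for ileum and colon, giving confidence intervals and accounting for cage and litter. Fourth, she quantifies the 24 kDa precursor and the 18 kDa mature form against a loading control, using unsaturated exposures with one mouse in each lane. That last step carries the claim about maturation, because some immunoassays also recognize precursor. Her stronger cleaved band supplies the evidence that the immunoassay alone could not.

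**Question 3. What may she conclude?**

She may conclude that homozygous mutants have more mature IL-18 in the resting ileum and colon under her SPF conditions. This answers the question she asked. The data do not identify the producing cells, establish dependence on caspase-1, or show that the animals have disease. They also leave open whether the allele needs microbial signals to act. Each of those would be a separate investigation, and none has to be completed before she reports the increase.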